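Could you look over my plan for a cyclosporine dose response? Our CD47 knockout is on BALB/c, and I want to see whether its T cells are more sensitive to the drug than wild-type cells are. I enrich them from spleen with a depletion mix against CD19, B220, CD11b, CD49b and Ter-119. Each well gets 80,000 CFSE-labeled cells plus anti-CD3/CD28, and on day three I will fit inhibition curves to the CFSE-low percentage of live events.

Fit those curves to identified T cells, and check what each preparation contains before plating. Your mix catches NK cells through CD49b, CD11b and B220, but immature NK cells can lack all three. They are more plentiful in CD47-deficient spleens, and they divide in stimulated T-cell cultures, especially when they are knockout cells. A curve drawn from all live events could shift simply because the mixture differs.

1. Set aside some of every preparation before adding CFSE, along with whole spleen for placing the NK gate.
2. Block Fc receptors and add a viability dye. The usual panel is CD3, CD4, CD8 and NK1.1, but BALB/c needs NKp46 and CD122 in place of NK1.1. DX5 detects CD49b and would miss the escaping cells.
3. Record CD3+, CD4+ and CD8+ percentages among all live singlets.
4. Gate CD3−CD4−CD8− events and examine NKp46 and CD122 within them. Compare genotypes as percentages of live singlets, and follow up any sizable NKp46-negative remainder, which could hold precursors or other lineages.
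5. Plate 80,000 divided by the CD3+ fraction. A purity of 0.80, for example, would call for 100,000 live cells. The contaminants will still be present.
6. If carryover is unequal, consider sorting CD4+ and CD8+ cells from both groups in the same way, then recheck purity. Anti-NK1.1 depletion will not work in this strain.
7. Repeat the stain at harvest for every dose. Read CFSE within NKp46-negative CD4+ and CD8+ cells. Activation lowers surface CD3 and raises CD122 on T cells, so neither should define this gate.

Then overlay gated and ungated curves. The ungated divided fraction is (1 − f) × T + f × C, with f the contaminant share at harvest, and T and C the divided fractions of T cells and contaminants.

The evidence is limited and comes from C57BL/6 mice, so let your own stains establish carryover. Confirm any sensitivity shift in further purified cells, because gating leaves the contaminants' influence on T cells intact.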